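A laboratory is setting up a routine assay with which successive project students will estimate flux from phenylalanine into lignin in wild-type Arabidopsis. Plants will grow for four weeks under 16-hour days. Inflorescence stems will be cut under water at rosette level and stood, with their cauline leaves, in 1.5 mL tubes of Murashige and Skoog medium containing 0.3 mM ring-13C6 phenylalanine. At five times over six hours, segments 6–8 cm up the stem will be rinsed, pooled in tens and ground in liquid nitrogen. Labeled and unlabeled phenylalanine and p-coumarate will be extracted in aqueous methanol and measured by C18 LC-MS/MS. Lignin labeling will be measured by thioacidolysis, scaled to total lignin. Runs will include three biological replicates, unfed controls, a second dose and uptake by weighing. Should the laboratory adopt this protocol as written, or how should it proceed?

I start by following a labeled phenylalanine molecule out of the tube. It enters the cut xylem and rises with the transpiration stream. An air blockage could stop it, but cutting under water guards against that, and the cauline leaves keep the stream moving. The stem has lost its roots and rosette, yet it retains green tissue and reserves, so I would expect lignification to continue for six hours. Feeding could itself raise flux by enlarging the precursor pool, but the second dose should reveal that.

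The journey upward worries me more. Before reaching 6 cm, the molecule passes living, lignifying tissue that can absorb it, and leaf junctions that can divert it. Label reaching the sampled segment is therefore likely to be scarcer and later than at the base. Weighing shows how much solution disappeared, but not where its phenylalanine went.

What does the molecule find if it arrives? At four weeks, stems may be very roughly 10 to 15 cm tall, so this segment could lie in or near the elongating region, where fibers have barely begun lignifying. Small differences in bolting date would change its maturity from one student to the next. Weak delivery and modest lignin synthesis could then give a small, variable signal, which scaling to total lignin cannot repair. The base contains more old, unlabeled lignin, but it is actively depositing more, and a six-unit mass shift is readily distinguished using the unfed controls. Wounding and direct contact with medium matter there, although rinsing and trimming should limit both.

I would adopt the protocol with one change: harvest the basal 2 cm, after discarding roughly 2 mm at the cut face, instead of the segment at 6–8 cm. I am fairly confident that this reduces the risk of mistaking differences in delivery and development for differences in flux, though less sure how large the gain in labeling will be.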